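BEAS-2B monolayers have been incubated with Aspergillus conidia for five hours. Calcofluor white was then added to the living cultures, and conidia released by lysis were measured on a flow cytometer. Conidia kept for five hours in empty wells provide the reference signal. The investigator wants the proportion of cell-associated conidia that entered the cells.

Score prelabeled conidia by position in full-depth confocal z-stacks of fixed, membrane-labeled cells. The reason follows from how dim events arise.

Let p be the fraction inside and q the chance that an external conidium stains weakly. If internal conidia escape staining, the dim fraction is D = p + (1 − p)q. Cell-free wells estimate q without epithelium, but coculture can raise it sharply. As q approaches one, so does D, whatever the uptake.

Counting fully enclosed conidia (I) and surface-bound conidia (S) removes q from the problem, giving percent uptake = 100 × I / (I + S).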